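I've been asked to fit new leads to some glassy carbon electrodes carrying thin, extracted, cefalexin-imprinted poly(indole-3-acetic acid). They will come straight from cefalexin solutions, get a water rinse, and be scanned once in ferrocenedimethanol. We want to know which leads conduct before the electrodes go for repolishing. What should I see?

I'll be passing something as sound on one undemanding measurement. Such signals can stay near maximum despite a large partial loss. T cells, for instance, can respond normally to cells that have lost some antigen-displaying molecules, probably because plentiful peptide saturates the response.

Ferrocenedimethanol does get past these extracted films so readily that rebound cefalexin barely registers, which is why a binding assay needs ferricyanide. That may well happen here. But it misleads only if the partial obstruction is what I'm asking about, and my question is whether a wire conducts. An open circuit gives no redox peak, and a connected electrode gives one whether its cavities are full or empty.

I expect clear peaks from working leads and none from broken ones. I'll scan once in ferrocenedimethanol as planned, remake any dead connections, and send the rest for polishing.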